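A spontaneous voltage blip in a hyperexcitable fly's muscle can be twice the response to one vesicle of transmitter. Several vesicles probably discharge at once, so treating the blip as a single dose exaggerates what each vesicle delivers.

Likewise, purified gene delivery particles gather in plain buffer, probably sticking by their sugars. Light scattering then reports the clump's size, several times that of one particle. Both instruments present several things as one.

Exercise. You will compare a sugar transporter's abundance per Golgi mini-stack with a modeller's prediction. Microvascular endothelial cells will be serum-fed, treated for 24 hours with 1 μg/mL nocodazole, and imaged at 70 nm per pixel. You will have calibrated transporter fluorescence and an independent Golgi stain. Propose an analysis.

Solution. Ask what one detected object contains, because unresolved companions inflate any amount per object. Here a fluorescent spot replaces the blip or clump, and a mini-stack replaces the vesicle or particle. Averaging spots could make a correct prediction look too low.

In treated endothelial cells, about half the spots can be dimers, inflating the mean 1.5-fold. Laboratories differ, so test for this.

Outline objects in the deconvolved Golgi channel, leaving pairs intact. Divide each length by about 0.6 μm and round, never going below one. Within each cell, divide total transporter by the sum of these integers. Report the dimer fraction, check that dimers carry roughly double the signal, and verify pairing and unit length by electron microscopy.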